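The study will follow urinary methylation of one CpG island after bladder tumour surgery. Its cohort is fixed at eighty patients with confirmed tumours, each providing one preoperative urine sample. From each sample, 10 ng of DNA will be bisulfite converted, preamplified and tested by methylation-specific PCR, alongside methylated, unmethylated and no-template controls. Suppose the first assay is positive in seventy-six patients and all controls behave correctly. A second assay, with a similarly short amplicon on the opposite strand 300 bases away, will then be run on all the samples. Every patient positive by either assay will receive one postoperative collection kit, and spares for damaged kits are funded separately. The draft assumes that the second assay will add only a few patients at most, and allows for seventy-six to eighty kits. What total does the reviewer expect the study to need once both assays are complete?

Only four patients remain who could add to the kit order. The seventy-six already positive qualify whatever the second assay shows, because the rule accepts a positive result from either assay. With the cohort fixed at eighty and one kit per patient, the total cannot fall below seventy-six or rise above eighty.

There are good reasons for the assays to disagree in individual samples. Ten nanograms represents only about three thousand copies of the locus, bisulfite treatment destroys many of them, and tumour DNA may be a small fraction of what is left. Preamplification cannot restore a molecule that was absent from the reaction. After conversion, the two strands are no longer complementary, so the second assay draws on different templates, and methylation may also differ across 300 bases. It could therefore detect tumour DNA that the first assay missed, even though the similar amplicon lengths give neither an obvious advantage with fragmented DNA.

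In a cohort with many initial negatives, that could increase the order substantially. Here the first assay has already detected 95% of patients, and even recovering every miss adds just four kits. Some of those four may have tumours unmethylated at this island, or may have shed too little DNA for either assay, so complete recovery should not be assumed.

Could false positives upset the estimate? The correctly behaving controls argue against widespread contamination or amplification of unmethylated DNA. They do not prove that every signal comes from tumour, but kits are allocated on assay positivity, so that distinction affects the later interpretation without changing the order. Replacements for damaged kits have their own funding, and samples positive in both assays still earn only one kit.

The likeliest total is about seventy-seven or seventy-eight kits. That particular figure is a judgement, since the facts do not reveal why the four samples were negative, but the range is certain under the stated rules. The draft's allowance of seventy-six to eighty is correct and needs no amendment.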